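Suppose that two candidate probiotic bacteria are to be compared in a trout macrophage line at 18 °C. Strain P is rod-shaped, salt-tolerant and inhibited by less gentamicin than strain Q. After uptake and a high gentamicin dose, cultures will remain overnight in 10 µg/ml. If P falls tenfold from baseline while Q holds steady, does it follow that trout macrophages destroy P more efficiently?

The inference credits the host with every death, although another killing agent is nearby all night. Such an agent need not diffuse through a membrane to get past it. Cells engulf the liquid around them, and may slowly deliver its contents to the organisms they harbour.

In mouse macrophages, this is the probable reason that a weak kanamycin dose can reduce intracellular counts and penalise the more sensitive strain. Whether gentamicin does likewise in cool fish cells needs testing. If it does, P's decline would be exaggerated, and antibiotic susceptibility would be mistaken for immune clearance.

The deciding experiment leaves out the overnight drug. Establish a dose that kills both strains within two hours at 18 °C, apply it, wash three times and measure the baseline. Continue in antibiotic-free medium, with a parallel set at 10 µg/ml for comparison. Plate supernatants after washing, at intervals and before lysis, shortening the incubation if extracellular counts become appreciable relative to lysate counts. Attribute P's disadvantage to the macrophages only if it also appears in the drug-free wells.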